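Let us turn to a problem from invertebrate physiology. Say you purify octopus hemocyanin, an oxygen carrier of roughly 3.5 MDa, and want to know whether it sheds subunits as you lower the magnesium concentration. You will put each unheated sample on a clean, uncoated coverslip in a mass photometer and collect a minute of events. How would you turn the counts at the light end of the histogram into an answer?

Extend your axis below zero first, because that is where molecules leaving the glass appear. Does your low-mass spread have a mirror image, and does it grow as more whole molecules leave?

I ask because unheated, genome-filled rAAV8, a gene therapy vector, does exactly that on bare glass, giving counts below 2 MDa even when ultracentrifugation sees no pieces. We cannot assume hemocyanin follows suit, but if it does, you would report dissociation that never occurred. So leave any mirrored spread unnamed, and claim subunits when the ultracentrifuge finds them too.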